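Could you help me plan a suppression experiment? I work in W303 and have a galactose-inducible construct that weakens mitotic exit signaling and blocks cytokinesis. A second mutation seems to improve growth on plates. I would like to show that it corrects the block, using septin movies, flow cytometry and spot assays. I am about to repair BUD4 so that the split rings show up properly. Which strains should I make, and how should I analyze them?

Make the repair, but keep the native allele as a full arm of the experiment. BUD4 status can decide whether suppressed cells finish dividing. Using only repaired strains may understate rescue, while combining their movies with cytometry from unrepaired strains may credit them with divisions they never completed.

1. Build control, defect, suppressor and defect-plus-suppressor strains with each allele, giving eight. Keep the actual W303 truncation, because deleting BUD4 can itself allow septin clearance.

2. Give them identical markers, such as Shs1-mCherry and Myo1-GFP.

3. Spot all eight on inducing and noninducing plates, and examine uninduced cultures. Full-length Bud4 can harm some engineered strains even before induction.

4. Run cytometry on all eight. Arrest in G1, add galactose 30 minutes before release, and sample into the second cycle. The return of 1C indicates division, and a growing 4C peak indicates replication without separation.

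5. Film the four repaired strains roughly every two minutes, since splitting normally leads constriction by only four to five minutes. Film at least the truncated defect and suppressed strains as well.

6. Call each collar split, cleared or persistent, and score constriction independently. Rescued cells often lose septins without making two rings. Use rebudding to tell failed cytokinesis from mitotic arrest.

7. Establish that the unsuppressed defect occurs with each allele. Combine the readouts within each background, and only then compare backgrounds. Constriction without returning 1C suggests a later failure in septation or separation. Colonies show only that cells proliferate over days.

8. Report clearance, constriction, completed division and growth separately for each allele.

I cannot predict your outcome, because the mechanism is unknown and suppressors differ. Hyperactive Tem1 needs the truncation to restore division under excess Dma2, whereas Cdc14 tethered to spindle pole bodies can restore division with full-length Bud4. Do not assume that your answer extends beyond W303.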